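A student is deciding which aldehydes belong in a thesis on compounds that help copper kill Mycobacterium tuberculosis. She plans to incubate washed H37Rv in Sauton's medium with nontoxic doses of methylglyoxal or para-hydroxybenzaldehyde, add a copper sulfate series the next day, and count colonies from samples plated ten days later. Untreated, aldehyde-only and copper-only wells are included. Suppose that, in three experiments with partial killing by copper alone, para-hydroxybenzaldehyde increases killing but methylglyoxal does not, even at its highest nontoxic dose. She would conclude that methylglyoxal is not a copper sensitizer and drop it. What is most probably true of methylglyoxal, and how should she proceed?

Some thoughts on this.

Could the assay simply miss sensitization? Copper alone kills partially, so there is room to see more. Para-hydroxybenzaldehyde works, so the system can respond. Three experiments make chance an unlikely explanation. But does that positive result show that both aldehydes were still there when copper arrived? It does not.

How long should each last? Para-hydroxybenzaldehyde is a fairly unreactive aromatic aldehyde. Methylglyoxal is a reactive dicarbonyl that attacks thiols and amines. Sauton's medium contains roughly 30 millimolar asparagine, probably a large excess over a nontoxic dose. The bacteria also make methylglyoxal themselves and have ways to remove it. I do not know its half-life in these wells. If it were four hours, less than 2% would remain the next day. Even at eight hours, only an eighth would remain.

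Would its effects outlast it? Some protein adducts persist, but thiol adducts are largely reversible. A nontoxic dose is one the cells can cope with. A day could let them restore their thiols and copper defenses. The following ten days would then mostly test copper on recovered cells.

Does using the highest nontoxic dose fix this? Probably not. The initial peak limits the dose, and doubling it buys only one more half-life. Could methylglyoxal instead be hiding the copper? That seems minor, since asparagine is a far more abundant ligand and is present in every well.

I think methylglyoxal probably can sensitize the bacteria to copper, and that the overnight gap hides it. I am more sure that this negative is inconclusive than that a retest will be positive. She should keep it for now and add fresh methylglyoxal together with copper, alongside the original schedule and the same controls. If simultaneous exposure also adds no killing, she can reasonably drop it as inactive under these conditions.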